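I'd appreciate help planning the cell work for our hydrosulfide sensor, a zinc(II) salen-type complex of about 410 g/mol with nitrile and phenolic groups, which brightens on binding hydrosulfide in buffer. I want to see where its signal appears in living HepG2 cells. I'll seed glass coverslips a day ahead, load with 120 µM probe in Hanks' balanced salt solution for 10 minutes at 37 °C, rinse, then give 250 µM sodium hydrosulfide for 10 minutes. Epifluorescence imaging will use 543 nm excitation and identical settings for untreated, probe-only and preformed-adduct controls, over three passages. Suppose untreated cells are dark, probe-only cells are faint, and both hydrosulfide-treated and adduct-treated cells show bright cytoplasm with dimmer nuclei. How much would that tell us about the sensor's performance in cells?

Each comparison answers a separate question. Dark untreated cells exclude appreciable autofluorescence. Faint probe-only cells show that cellular thiols, proteins and membranes do not switch the probe on strongly. Bright adduct-treated cells indicate that the product can be seen in the cellular environment. Since free probe is rinsed away before hydrosulfide is added, the subsequent brightening is best attributed to probe retained by the cells.

Toxicity deserves consideration, because 120 µM is a substantial dose of a zinc complex. To change the interpretation, however, it would have to disrupt cells within about 20 minutes and cause the brightening. The zinc is chelated, loading is brief, and probe-only cells receive the same dose yet remain faint. Ten minutes of 250 µM hydrosulfide is also unlikely to destroy these cells. Injury is therefore an improbable explanation, although normal morphology and dye exclusion would confirm that the cells are intact.

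Epifluorescence also collects light from the cell surface, but a surface coating would tend to give rims or an even haze. Bright cytoplasm around dimmer nuclei favours an internal signal.

These results would be good qualitative evidence that the sensor enters living HepG2 cells and responds there to added hydrosulfide, with a mainly cytoplasmic signal. The matching adduct pattern supports that reading, and suggests that the distribution reflects where the complex accumulates rather than where hydrosulfide is concentrated. Sensitivity to much lower endogenous levels, quantitative response, full selectivity and tolerance of longer exposures would remain to be established.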